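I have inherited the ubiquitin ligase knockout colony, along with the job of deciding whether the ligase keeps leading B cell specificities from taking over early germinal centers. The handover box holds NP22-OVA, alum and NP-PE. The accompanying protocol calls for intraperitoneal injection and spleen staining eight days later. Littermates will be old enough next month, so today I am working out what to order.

These frequencies arise from a contest in which closely packed haptens give NP cells extra avidity. With NP22 the contest is nearly settled already, so my knockout could look normal regardless. I need sparser conjugates, near NP3 and NP9, plus OVA tetramers. First I will check in normal mice that the winner switches between batches while the loser stays visible. Then I will compare genotypes on OVA/NP frequency ratios for NP3 and NP/OVA for NP9. Both rising would support the hypothesis. One specificity gaining both times would suggest a repertoire or antigen effect.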